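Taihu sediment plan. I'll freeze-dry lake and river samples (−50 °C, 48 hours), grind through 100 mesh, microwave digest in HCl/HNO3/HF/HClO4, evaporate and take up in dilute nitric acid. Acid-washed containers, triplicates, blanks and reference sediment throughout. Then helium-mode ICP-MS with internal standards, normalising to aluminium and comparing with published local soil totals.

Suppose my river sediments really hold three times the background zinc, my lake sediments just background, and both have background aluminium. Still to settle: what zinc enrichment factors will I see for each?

The enrichment factor is sample Zn/Al divided by background Zn/Al. Could recovery or contamination distort that ratio enough to matter? HF opens the silicates, so my totals are comparable with the published ones, and fuming with perchloric acid removes the fluoride that could trap aluminium. Zinc is not appreciably lost at these temperatures. At roughly tens to hundreds of mg/kg, it should dwarf clean blanks, while helium mode and internal standards handle polyatomic interference and drift. The reference sediment would expose any large bias, and residual errors of roughly 10% cannot hide a threefold difference.

I should see enrichment factors of about 3 in the rivers and about 1 in the lake.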